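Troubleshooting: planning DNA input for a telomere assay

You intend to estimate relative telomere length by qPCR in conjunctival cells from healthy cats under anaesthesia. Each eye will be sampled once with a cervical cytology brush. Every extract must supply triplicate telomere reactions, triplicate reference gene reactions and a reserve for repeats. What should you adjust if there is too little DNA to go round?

The amount of DNA recovered from a healthy, anaesthetised cat's conjunctiva depends heavily on the collection device. A cervical brush feels as though it should gather plenty, yet one small, soft flocked swab, the Copan FLOQSwab, averages five to six times as much amplifiable cat DNA. Some cats show little or no gain.

Change the device first. Collect with the swab, store it dry at −20 °C, and extract into 50 µL with the Maxwell 16 Buccal Swab LEV kit. Measure a single-copy gene such as albumin before setting up the telomere plates, because yield varies widely between cats.

If you extract another way, check that the advantage holds. In 8 to 10 healthy cats, randomly allocate the swab to one eye and the brush to the other, with equal strokes and contact time. Compare albumin cycle thresholds within each cat. A swab value about 2.5 cycles lower corresponds to the expected gain.

For this assay, replace the brush with the flocked swab and use it for the whole cohort.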